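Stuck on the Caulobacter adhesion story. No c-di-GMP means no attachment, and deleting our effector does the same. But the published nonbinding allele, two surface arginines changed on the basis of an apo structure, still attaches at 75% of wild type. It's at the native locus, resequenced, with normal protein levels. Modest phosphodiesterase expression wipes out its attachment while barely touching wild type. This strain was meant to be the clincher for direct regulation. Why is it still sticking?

Your mutant probably still binds c-di-GMP, just more weakly. Normal levels would keep it sufficiently occupied, while modest depletion drops it below threshold. Arginines chosen from an apo structure may be only peripheral contacts, leaving guanine recognition intact.

Measure binding of both purified proteins by ITC, reaching high micromolar ligand so that weak binding isn't missed. Then compare attachment across graded phosphodiesterase induction, measuring c-di-GMP by LC-MS. Matching shifts in affinity and attachment threshold would strongly support direct regulation.

For a true nonbinder, map contacts by HDX-MS or a ligand-bound structure, and check which the published allele spares. Try substituting residues that pack against or hydrogen bond to the guanines, along with a phosphate contact. This may not inactivate every pocket, so confirm loss of binding as well as folding and abundance. A true nonbinder should phenocopy the deletion.

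If binding really is absent in the published allele, it may partly mimic the bound state, with another c-di-GMP target, such as HfsJ, explaining the sensitivity. Check holdfast production with fluorescent wheat germ agglutinin.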